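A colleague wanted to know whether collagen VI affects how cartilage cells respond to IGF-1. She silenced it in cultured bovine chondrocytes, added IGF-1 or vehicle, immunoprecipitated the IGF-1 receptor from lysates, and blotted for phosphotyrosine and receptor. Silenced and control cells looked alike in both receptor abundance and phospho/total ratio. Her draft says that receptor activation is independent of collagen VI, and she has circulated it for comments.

The blots support only the claim that net phosphorylation is similar. IGF-1 binds receptors on the plasma membrane, whereas the antibody also precipitates internal ones. Removing a matrix protein can redistribute receptors without altering their total, so half as many exposed receptors, each twice as active, would produce the same bands.

She should repeat the experiment with extra dishes that receive no IGF-1, since stimulation can cause internalization. These should be labeled intact with membrane-impermeable biotin, quenched, lysed and subjected to streptavidin capture. Captured receptor divided by a stable surface control gives S. Vehicle-subtracted phospho/total gives R, and receptor in the input lysate gives T.

With each value expressed relative to control cells, activation per surface receptor is R × T/S, or simply R/S if totals match. She should calculate it for each replicate and show it beside R and S.

Evidence for such redistribution is narrow, and her chondrocytes may show none. If S and T both match the controls, her reading holds for this assay.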